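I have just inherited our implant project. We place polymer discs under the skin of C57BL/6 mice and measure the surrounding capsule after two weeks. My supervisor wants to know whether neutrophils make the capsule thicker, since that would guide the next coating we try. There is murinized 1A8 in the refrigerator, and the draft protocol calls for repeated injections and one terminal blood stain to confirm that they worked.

That stain could tell me that neutrophils are missing, but I also need to know what has increased. This antibody can deplete completely while raising monocytes in blood and inflamed skin. Monocytes supply macrophages to implants, so a surplus could plausibly hide a benefit or change the capsule independently. The evidence for the rise is slim, and I cannot assume its size around a disc. I will have to measure it.

First, every depleting antibody gets its own implanted, isotype-matched group. I will take blood at baseline, 24 hours after each injection and just ahead of the next, then harvest a fixed area of tissue around each disc.

Next comes gating. Injected antibody will cover Ly6G, so I will start from live CD45+ CD11b+ cells and call neutrophils Ly6C-intermediate and Siglec-F-negative, adding CD115-negative for blood. My monocytes will be CD115-positive in blood and Ly6C-high in tissue.

I will use beads to obtain counts per microliter and per area. If neutrophils made up half the leukocytes, removing them would double the monocyte percentage without adding a cell. From the counts I will calculate depleted-to-control ratios and confidence intervals. I want neutrophils persistently low and monocytes neither materially higher nor lower in either compartment, judged against control variation. A broad interval settles nothing.

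The crucial decision follows. If monocytes are stable, one regimen will do. If they rise, I will repeat with rat 1A8 before saying anything about capsules, and recount both populations. It may deplete poorly in this strain and is not guaranteed to spare monocytes. Should it fail, I will put a genetically neutropenic line through the same checks.

Thinner capsules under both regimens would implicate neutrophils. No change under either would argue against them, provided tissue neutrophils fell substantially. Thinning only with rat antibody would suggest monocyte compensation, while thinning only with murinized antibody would leave me unable to separate deeper depletion from monocytosis.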